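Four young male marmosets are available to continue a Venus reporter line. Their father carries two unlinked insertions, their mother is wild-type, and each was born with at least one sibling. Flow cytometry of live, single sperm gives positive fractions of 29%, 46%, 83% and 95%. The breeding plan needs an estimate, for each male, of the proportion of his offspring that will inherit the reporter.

The usual estimate equates the fluorescent fraction with the transmitting fraction, wrongly assuming that each sperm's brightness reports its own genotype.

Write brightness as background plus acquired fluorescence. In carriers, spermatids share protein across cytoplasmic bridges, so even sperm without the gene acquire signal. If the population shifts by s and the gate lies at t, the score is the fraction whose background exceeds t − s. Genotype frequency appears nowhere in that expression.

Nor does a positive s prove carriage. A non-carrier harbouring a transgenic littermate's blood cells can show a substantial shift, although the evidence is sparse and the mechanism unproven.

Carriage must therefore come from the male's own DNA. Require positive, controlled PCRs on both sperm and skin fibroblasts that were frozen, thawed and recultured for at least five days to deplete blood cells. Verify depletion by the absence of SRY in treated cultures from females with male littermates.

Only then apply segregation. A sperm misses each of n inherited, unlinked, hemizygous insertions with probability 0.5, so transmission is 1 − 0.5^n. One insertion gives 50% and two give 75%, while double-negative males should transmit nothing.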